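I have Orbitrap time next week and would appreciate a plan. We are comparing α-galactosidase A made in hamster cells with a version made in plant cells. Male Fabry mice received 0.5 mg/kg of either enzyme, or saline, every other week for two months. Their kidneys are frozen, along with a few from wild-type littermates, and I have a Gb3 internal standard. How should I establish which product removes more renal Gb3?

Base the ranking on non-hydroxylated Gb3. Mouse kidney also stores forms with one or two extra ceramide hydroxyls, which infused enzyme scarcely lowers. Expect about half the total to remain even with effective treatment, pushing any ratio of totals toward one.

Scan protonated ions over m/z 750–1600 and extract them at 2 ppm. Cover roughly C16 to C26, including unsaturated chains. Ordinary d18:1/16:0 Gb3, neutral mass 1023.67, is non-hydroxylated, and each extra hydroxyl adds 15.9949 Da. Settle the species list and class assignments on pooled saline and treated extracts before comparing groups.

Normalize to internal standard and protein, then calculate three class sums per mouse. Your primary result is the plant-to-hamster ratio of geometric means for the non-hydroxylated sum, with its confidence interval. Also give 100 × treated/saline for each class and the total, since hydroxylated Gb3 remains stored substrate.

The sharper comparison is expected from arithmetic but is not yet demonstrated, so confirm that your hydroxylated classes stay near saline. If both products bring the responsive class to wild-type levels, repeat at a lower dose.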